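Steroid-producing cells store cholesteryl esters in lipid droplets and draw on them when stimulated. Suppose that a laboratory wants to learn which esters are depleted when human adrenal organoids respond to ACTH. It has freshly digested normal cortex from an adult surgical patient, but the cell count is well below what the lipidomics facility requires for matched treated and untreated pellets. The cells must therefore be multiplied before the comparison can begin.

Expand the cells in matrix-free suspension, seeding about 30,000 per well in low-adhesion 24-well plates, and collect the pellets by passage three. Adult cortical cells build organoids by joining one another. The familiar Matrigel dome probably obstructs this, and embedded cells tend to adhere and be lost on splitting, leaving little to extract. Growth fades after the third passage, so meet a larger requirement by starting more wells. This advice rests on limited experience, and it is worth tracking cells recovered per cell seeded before booking the mass spectrometer.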